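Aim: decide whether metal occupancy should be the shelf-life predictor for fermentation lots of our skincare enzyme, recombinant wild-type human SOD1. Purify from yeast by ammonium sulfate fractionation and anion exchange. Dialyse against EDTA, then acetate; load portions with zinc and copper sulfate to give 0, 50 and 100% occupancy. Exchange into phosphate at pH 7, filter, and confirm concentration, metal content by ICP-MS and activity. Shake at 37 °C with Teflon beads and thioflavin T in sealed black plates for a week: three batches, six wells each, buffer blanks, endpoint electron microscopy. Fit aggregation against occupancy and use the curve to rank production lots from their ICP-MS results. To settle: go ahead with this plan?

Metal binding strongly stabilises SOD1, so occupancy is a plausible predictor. But the curve comes from reloaded protein, while production lots acquire their metals in yeast. Does reloading change anything besides occupancy? Wild-type human SOD1 has two free cysteines per chain, one exposed, and copper salts in air catalyse thiol oxidation. Such protein could pass both ICP-MS and the activity assay. Since cysteines can take part in aggregation, losing them could suppress it most in the samples given most copper. The curve would then exaggerate protection by metals and misjudge real lots.

I would not proceed as written. First, compare free thiols in as-isolated, stripped and reloaded protein by maleimide-PEG labelling. Second, run as-isolated protein of measured occupancy alongside the series, including conditions where it aggregates. If reloading removes thiols or gives protection that untreated protein lacks, calibrate on as-isolated lots instead.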